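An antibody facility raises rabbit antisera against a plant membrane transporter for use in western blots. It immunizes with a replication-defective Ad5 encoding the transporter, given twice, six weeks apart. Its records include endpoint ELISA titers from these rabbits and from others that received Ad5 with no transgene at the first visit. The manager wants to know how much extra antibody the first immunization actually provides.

A first injection presents two things to the immune system: the adenoviral particle and the protein it encodes. Memory of the protein can strengthen the later response, while immunity to the particle can hinder the second dose.

Write the mean log titer from one immunization as m, the effect of earlier particles as p, and the added effect of earlier transporter as t. Twice-immunized rabbits average m + p + t, and those given empty particles first average m + p. Subtraction leaves t, but the manager wants p + t. The records cannot supply it, because no group measures m.

In mice, p is usually negative, sometimes enough to erase the response, so t exaggerates the gain. Antibodies can instead rise against fiber-displayed epitopes or, on limited evidence and for unknown reasons, Friend virus antigens. Results are inconsistent across laboratories and cannot be assumed to hold in rabbits, so the facility must measure p itself.

1. Randomize rabbits to immunogen twice (A), buffer then immunogen (B), or empty Ad5 then immunogen (C). B matters most, because it supplies m. A buffer-only group (D) gives the background.
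2. Keep particle dose, route, interval and bleed dates the same.
3. Measure anti-Ad5 antibodies before the second injection to verify exposure in A and C.
4. Take log10 of the final transporter titers and average within groups. Inspect the assay limits, since two groups at the floor or ceiling cannot be declared equal.
5. Calculate A − B as the primary result. The fold gain is 10^(A − B).
6. Calculate p = C − B and t = A − C, which sum to that result. Give all three two-sided confidence intervals.

If A exceeds C but closely matches B, the first visit only makes up for its own interference. Should T cells or protection matter in another project, estimate p afresh for each.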